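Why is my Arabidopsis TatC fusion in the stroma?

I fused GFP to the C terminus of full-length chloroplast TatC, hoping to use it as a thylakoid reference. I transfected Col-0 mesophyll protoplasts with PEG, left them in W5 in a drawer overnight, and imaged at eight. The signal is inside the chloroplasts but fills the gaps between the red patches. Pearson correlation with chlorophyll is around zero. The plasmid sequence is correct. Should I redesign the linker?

Try illuminating the cells before you reclone. Chloroplasts in a dark drawer keep importing protein, but onward delivery to thylakoids can stall, leaving even very hydrophobic proteins in the stroma. A new linker would not fix that.

Divide your next washed transfection between two plates in W5. Hold both at 22 °C for 12 hours, one under the plants' growth lights and one dark. For overnight work, raise donors on a reversed cycle of 12 hours light and 12 hours dark, since more cells stay healthy when incubation falls in their day.

Run a soluble stromal marker in both conditions, and co-transfect an inner envelope marker with TatC, because poor chlorophyll overlap could also mean envelope. Correlate GFP with chlorophyll and the envelope marker in about 16 cells per plate. If chlorophyll correlation approaches 0.7 in light while the stromal marker remains distinct, use the lit cells to assign the location.

This behavior is established for just one overexpressed protein, SCY1, and its truncations. Your two plates will tell you whether TatC shares it.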